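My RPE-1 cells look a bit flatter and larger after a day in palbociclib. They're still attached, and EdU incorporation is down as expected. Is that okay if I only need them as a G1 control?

Yes, that's fine. RPE-1 cells keep growing while palbociclib holds them in G1, so they normally look larger and flatter after a day. With the cells attached and EdU down, you have what you need, and that appearance at 24 hours doesn't mean they are senescent.

A few habits will keep the control consistent:

1. Harvest at about 24 hours each time. The arrest is largely reversible at that point, whereas after two days or more the cells become increasingly oversized and prone to replication stress on release.
2. Stay with your current dose if only a few percent are EdU positive. Around 150 to 250 nM is usually enough for RPE-1, although 1 µM is also common for a simple arrest.
3. Keep the drug in the medium until harvest, including during any EdU pulse, and match the DMSO in your cycling sample. Seed both so that they stay below about 70% confluence, since contact inhibition would push the cycling cells into arrest too.
4. Allow for their size when comparing samples. Larger cells contain more protein, so load blots by total protein, and check that your flow cytometry scatter gates still include them.

If you want a number to report, add a DNA stain to your EdU samples. You would expect roughly 90% or more to have 2N DNA content and no EdU.

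You would only need a different control if you were studying something the arrest itself changes, such as cell size, Rb phosphorylation or E2F target expression. In that case, collect cells about three to four hours after mitotic shake-off, or gate G1 cells from an untreated culture. Otherwise, go ahead and use these.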